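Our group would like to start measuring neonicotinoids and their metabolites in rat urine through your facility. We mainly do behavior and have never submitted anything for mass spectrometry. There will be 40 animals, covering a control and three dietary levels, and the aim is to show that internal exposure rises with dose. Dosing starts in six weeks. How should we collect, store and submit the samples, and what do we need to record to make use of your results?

Collect a complete 24-hour urine sample from each rat, record its volume, and send us frozen aliquots. Start by plotting concentration against the dose each animal actually ate. Multiplying by volume gives daily excretion, but this may fit no better, or worse, since uniform housing and full-day collection probably leave little dilution to correct and volume has its own error. Compare both for each analyte, keeping concentration unless excretion fits convincingly better, volume changes with dose or you need the fraction excreted.

Send us the compound names, dietary levels and sample count now, so we can confirm metabolites, volumes and cost. Standards can take weeks to arrive, and a few pilot samples would help establish dilutions.

- Acclimatize rats to metabolic cages over two or three days. Collect before dosing, after at least a week on diet and, ideally, near the end, giving 120 samples. On a tight budget, one collection during dosing can show the trend. Balance groups across collection days, and collect after behavioral tests because the cages are stressful.

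- Collect into chilled polypropylene tubes shielded from light, without preservative. Keep feed crumbs out, since they contain parent compound and can mimic a dose response. Metabolites are better evidence of absorption for this reason. Handle controls first and wash funnels between animals.

- Weigh tubes before and after collection to estimate volume. Centrifuge at about 2,000 × g for ten minutes and freeze three 0.5 mL aliquots at −80 °C.

- Send two aliquots on dry ice and keep one. Use freezer-proof labels and a matching spreadsheet. Include about 10 mL of pooled untreated urine for calibration and 20 g of each diet, bagged separately, since even control chow can contain residues.

- Record animal ID, sex, group, body weight, start and end times, urine volume, and any spills or bottle leaks. Weigh food eaten on the collection day and the day before, as intake often drops in these cages.

Request creatinine too, which helps identify incomplete collections. If metabolic cages would compromise your behavioral work, spot urine taken at a fixed time and corrected for creatinine is noisier but usually adequate for well-spaced doses.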